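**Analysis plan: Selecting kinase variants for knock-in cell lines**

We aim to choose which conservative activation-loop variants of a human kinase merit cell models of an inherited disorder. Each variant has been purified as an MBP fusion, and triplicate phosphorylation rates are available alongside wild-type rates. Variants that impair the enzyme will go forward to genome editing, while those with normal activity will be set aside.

No variant will be excluded on MBP data alone. A fusion partner can change a mutant's apparent activity while sparing wild type, and triplicates would repeat that effect. Because support for this concern is slim and comes from a plant enzyme, we will test it directly.

**Measurements.** Variants, wild type and a kinase-dead reference will be prepared concurrently as MBP and GST fusions, with portions cleaved and freed of tag. Independent preparations will be assayed for linear-range autophosphorylation and substrate phosphorylation at identical molar concentrations.

**Calculation.** Each format will yield R = (variant rate − dead rate) / (wild-type rate − dead rate). We will compare differences in R with between-preparation variation, without averaging across formats.

**Selection.** Variants with consistently low R will advance. Those resembling wild type throughout will receive lower priority, although regulatory defects remain possible. Discordant variants will remain candidates, labelled construct-dependent, pending tests of stability, aggregation and loop phosphorylation.

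**Validation.** Edited cells will be compared with wild-type and null cells, with kinase abundance checked before any phenotype is interpreted.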